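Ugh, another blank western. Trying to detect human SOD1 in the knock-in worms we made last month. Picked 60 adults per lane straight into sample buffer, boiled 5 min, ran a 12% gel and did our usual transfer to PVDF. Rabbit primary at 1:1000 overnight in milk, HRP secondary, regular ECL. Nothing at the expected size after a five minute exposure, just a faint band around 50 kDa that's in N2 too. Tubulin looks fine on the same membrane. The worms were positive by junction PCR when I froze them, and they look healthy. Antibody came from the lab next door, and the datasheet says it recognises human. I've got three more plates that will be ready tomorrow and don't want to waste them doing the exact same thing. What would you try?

I'd test the antibody on human cell lysate before using any more worms. SOD1 is abundant in HEK293 or HeLa, so 10 to 20 µg should give a strong band at about 16 to 20 kDa. An untested, borrowed antibody is my first suspect, and the 50 kDa band is just background. Ask next door for lysate and when that aliquot last worked. If your tubulin antibody is mouse, it hasn't validated your anti-rabbit secondary either.

Next likeliest is transfer, since SOD1 can pass through or wash off a membrane that holds tubulin well. Use a 15% gel, keep the dye front on, and transfer to 0.2 µm PVDF in 20% methanol without SDS, at 100 V for 30 to 45 minutes in a cold tank. Put a second membrane behind the first and check both with Ponceau.

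You may also have too little protein. Tomorrow, keep some worms for propagation and genotyping, wash the rest three times in M9, and freeze them as several pellets, with N2 alongside. Once the control works, boil and sonicate a pellet in sample buffer with fresh DTT and load about 200 worms' worth beside a dilution series of the human lysate. Use the primary at 1:500 and a more sensitive ECL.

If the human lysate is blank despite small proteins showing on Ponceau, try a proven secondary, then another primary. If the signal is mostly on the back membrane, shorten the transfer. Fixing the membrane in 0.4% paraformaldehyde for 30 minutes before blocking can also help retain small proteins.

If the control is strong and the worms stay blank, turn to the strain, because junction PCR doesn't establish an intact reading frame or homozygosity. Check that the wild-type allele is absent, sequence the whole insert and do RT-PCR, though a transcript doesn't guarantee enough protein. A sequence error means using another isolate or repairing it, while a correct but poorly expressed insert is worth rebuilding with optimised codons and synthetic introns. If it uses the worm gene's own 3' UTR, switching to the unc-54 3' UTR may also help.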